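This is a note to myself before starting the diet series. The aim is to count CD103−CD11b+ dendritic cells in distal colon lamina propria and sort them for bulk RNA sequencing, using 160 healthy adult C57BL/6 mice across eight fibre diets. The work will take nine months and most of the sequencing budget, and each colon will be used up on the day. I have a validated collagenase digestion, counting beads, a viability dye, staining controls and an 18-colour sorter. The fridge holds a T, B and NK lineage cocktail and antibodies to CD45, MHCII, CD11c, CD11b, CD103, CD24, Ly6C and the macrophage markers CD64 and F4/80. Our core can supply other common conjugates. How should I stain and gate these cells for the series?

The conventional route is to take live CD45+, lineage-negative, MHCII+ CD11c+ singlets, discard Ly6C-high cells and CD64+ or F4/80+ macrophages, and collect the CD103−CD11b+ quadrant. All of that is in the fridge. It rests on the belief that macrophage markers cleanly separate the two lineages in distal colon, which has not been checked in these preparations.

If that belief is false, this particular subset suffers most. Colonic macrophages are abundant and are themselves CD103−, CD11b+, MHCII+ and often CD11c+. Monocytes maturing into them lose Ly6C while CD64 and F4/80 are still rising, so a small dim tail could supply much of the gate. Conversely, it is known that some type 2 dendritic cells express F4/80 or CD64, so a strict exclusion could discard real targets. Fibre plausibly alters both monocyte turnover and marker expression, making either error look like a diet effect.

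Healthy mice offer some reassurance, since CD64 on dendritic cells is best known in inflammation. However, monocytes enter healthy colon continuously, and low fibre can disturb the mucus barrier. Staining controls locate background without establishing lineage. CD24 helps, but it varies within this subset and also marks eosinophils. Digestion damage is a lesser worry because the protocol is validated. The overlap therefore remains a credible risk of unknown size, and bulk RNA from consumed colons could not reliably separate altered composition from altered expression.

A positive dendritic cell marker is cheap by comparison. From established mouse immunology, CD26 marks conventional dendritic cells and CD88 marks the monocyte and macrophage side, so both should come from the core. After the live, singlet, CD45, lineage, Ly6C, MHCII and CD11c gates, the sort should take CD26-high CD88-negative cells, then CD103−CD11b+, with bead counts from the same gate. CD64, F4/80 and CD24 stay recorded, without automatically excluding CD64-dim or F4/80+ cells.

Confidence in this design is fairly high. Before the gates are fixed for nine months, spare mice on the two extreme diets should confirm that sorted cells, including any CD64+ fraction, are rich in Zbtb46 and Flt3 and poor in Mafb and Mertk.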